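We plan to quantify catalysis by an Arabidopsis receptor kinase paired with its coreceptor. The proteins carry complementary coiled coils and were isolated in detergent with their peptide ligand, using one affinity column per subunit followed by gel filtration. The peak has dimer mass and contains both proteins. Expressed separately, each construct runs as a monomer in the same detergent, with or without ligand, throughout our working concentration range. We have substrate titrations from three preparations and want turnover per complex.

Each construct stays monomeric on its own even when ligand is present, which makes this dimer peak straightforward to assign. Doubly purified, tethered preparations can conceal a second species when one partner forms a stable homodimer of similar size. Neither partner does so here, and we will analyze the material as heterodimer.

We will determine complex concentration from absorbance at 280 nm, using a matched buffer blank and the summed extinction coefficients. After subtracting the signal from reactions without enzyme, we will take initial slopes from the linear part of each progress curve.

For each preparation, we will fit the substrate titration at saturating ATP to v = Vmax × [S]/(Km + [S]), inspect the residuals and confirm that the highest concentrations approach the plateau. Turnover will be Vmax divided by complex concentration.

We will report the mean and standard deviation across the three preparations, treating repeated wells as technical replicates. The result will be stated as the activity of the ligand-bound, tethered heterodimer in detergent.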